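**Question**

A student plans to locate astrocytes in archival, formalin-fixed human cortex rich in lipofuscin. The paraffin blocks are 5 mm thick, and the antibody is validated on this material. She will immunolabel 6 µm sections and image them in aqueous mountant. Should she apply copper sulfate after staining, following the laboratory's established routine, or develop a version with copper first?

**Model answer**

Long storage might raise doubts about the antigen, but the antibody is validated on this very material.

Quenching after staining exposes the label as well as the background, so both may fade. Copper can seriously weaken labeling in this way, probably by acting on bound fluorophores. However, that concern applies to thick blocks stained whole and solvent-cleared. For those, copper should go first, with a check on matched pieces because laboratories' results are mixed.

Her blocks are merely the source of thin sections, which never enter a clearing solvent. In that format, copper after staining is standard and usually costs only modest signal.

She should keep the established routine: immunolabel the sections, apply copper for the usual time, rinse, mount and image with her normal no-primary control.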